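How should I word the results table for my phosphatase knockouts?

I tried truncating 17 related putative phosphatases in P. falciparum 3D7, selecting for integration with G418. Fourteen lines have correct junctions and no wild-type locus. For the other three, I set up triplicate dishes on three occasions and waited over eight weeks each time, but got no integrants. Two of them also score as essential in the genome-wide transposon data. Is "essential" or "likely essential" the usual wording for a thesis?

Use "Undetermined (no integrants recovered)" for all three. Your nine dishes per gene shared one plasmid design and one locus, so a problem with either would have affected them all. Here is how to reach a firmer answer.

First, work out how many failures you would get anyway. Multiply your number of targets by f, the failure rate for dispensable genes. A rough planning value is one in six, even with persistent selection, which predicts about three of your 17. That value is poorly pinned down, so check it against genes known to be dispensable if you can.

Second, consider the family. With an essential fraction p, and assuming essential genes never yield integrants, P(essential | failure) = p / [p + (1 − p)f]. If your enzymes overlap in function and p is 0.1, you get 40%. Even "likely" would be an overstatement.

Third, search the literature for verified knockouts. Put the transposon scores in their own column, because genes predicted essential that way can turn out to be deletable. Be careful with knockdown defects too, as excision does not always reproduce them.

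Fourth, make conditional lines for whatever remains. For example, flank the catalytic region with loxP sites in a DiCre background and induce with rapamycin. Check excision by PCR, check protein loss if you can detect the protein, and track growth alongside a mock-treated culture for around four cycles.

Finally, assign labels. "Essential" requires that confirmed inactivation stops proliferation, ideally backed by independent clones or a second approach, such as knocksideways for a protein outside the secretory pathway. Lines that keep multiplying, including your fourteen, are "Dispensable in vitro". Give the type of evidence and list growth separately, since viable mutants can be slow. This covers only asexual stages in your culture conditions.

If you run out of time, leave the three undetermined and do not count them as essential.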